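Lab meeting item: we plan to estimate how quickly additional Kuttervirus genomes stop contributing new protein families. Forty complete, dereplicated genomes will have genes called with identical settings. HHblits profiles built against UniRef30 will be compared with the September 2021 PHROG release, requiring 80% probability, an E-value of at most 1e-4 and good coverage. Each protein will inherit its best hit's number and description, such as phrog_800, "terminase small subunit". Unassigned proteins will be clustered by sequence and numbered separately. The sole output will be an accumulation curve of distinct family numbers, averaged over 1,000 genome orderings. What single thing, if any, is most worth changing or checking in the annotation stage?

What reaches the curve is a set of family numbers for each genome, so I only need to worry about steps that add, remove, merge or split those numbers. Gene calling could miss small proteins or introduce spurious ones, but complete genomes and identical settings avoid fragment ends and differences between annotators. Dereplication stops near-identical genomes from flattening the curve.

At the search, UniRef30 only supplies homologues for the profiles, so its sequences never enter my count. The probability, E-value and coverage requirements together make chance matches unlikely and limit merging through a single shared domain. That matters for the modular tailspikes in these phages.

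The PHROG release is old, and some descriptions may be wrong or shared by several families. That would matter if I were counting functions, but the descriptions are never used. Even if "terminase small subunit" were the wrong label for phrog_800, the same proteins would share the same number and the curve would be unchanged.

Could the age of the database hide new families? Only if proteins without hits were discarded or pooled, and here they are clustered and retained. Separate numbering also keeps those clusters from colliding with PHROG identifiers.

That leaves splitting. Two homologues could choose different best hits, or one could just pass the threshold while the other joins the unassigned pool. Within one genus, though, most orthologues are similar enough to build nearly the same profile and receive the same assignment, so I expect this only in borderline cases. Sequence clustering is also finer than profile matching, which may raise the count somewhat, but any family count depends on its definition, and this one is fixed across all 1,000 orderings.

I see little risk that annotation will materially distort this curve, and nothing worth changing. I would go ahead as planned.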